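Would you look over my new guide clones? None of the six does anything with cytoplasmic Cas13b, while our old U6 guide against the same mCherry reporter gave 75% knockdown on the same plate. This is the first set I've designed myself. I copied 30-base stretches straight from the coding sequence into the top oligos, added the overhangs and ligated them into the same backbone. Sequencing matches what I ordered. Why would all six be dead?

Your spacers are almost certainly in the wrong orientation. In the usual cloning scheme, the top oligo has the same sequence as the transcribed spacer, so copying the coding sequence gives a guide identical to the mRNA and unable to pair with it. Cas13 needs the reverse complement. That explains why all six failed despite correct sequencing, while your old guide worked.

You can confirm this in two minutes. Read the old guide's spacer in the direction of U6 transcription and align it to mCherry. It should match the antisense strand, whereas your six will match the sense strand.

To remake them:

- Take the reverse complement of each 30-base target as the new top spacer, then add the overhangs. Simply swapping your existing oligos won't work, because the overhangs would be wrong.
- Avoid four or more consecutive Ts in the new spacer, which can terminate U6 transcription, and add a 5′ G if neither the spacer nor the vector supplies one.
- Test them beside the old guide at 48 hours, expecting some variation in potency. Keep a sense clone as a negative control.

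If the old guide turns out to have the same orientation as yours, compare the complete cassettes for a junction error. The Cas13b direct repeat should be intact and immediately 3′ of the spacer.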